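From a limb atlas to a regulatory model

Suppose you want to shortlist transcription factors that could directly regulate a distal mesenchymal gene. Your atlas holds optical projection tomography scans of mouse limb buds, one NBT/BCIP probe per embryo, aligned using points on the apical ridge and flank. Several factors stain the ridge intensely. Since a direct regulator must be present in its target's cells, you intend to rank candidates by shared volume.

Establish which tissue expresses each candidate before ranking it. Dense precipitate blocks the autofluorescence that records anatomy, erasing the ridge just where landmarks are needed. One might expect the warp to throw this signal outside the bud. In practice it lands in the mesenchyme, so a purely ectodermal factor can enter the model as a direct regulator of cells that never express it.

First, inspect each anatomical scan for holes at the ridge. Keep affected scans for broad domains, but mark overlap beside the ridge as probably artefactual. Pooling embryos will not remove an error they all share.

Next, repeat the intense probes with peroxidase and fluorescent tyramide detection, leaving out glutaraldehyde to limit background. This can reduce the overlap, although the benefit has not been quantified. Gauge what remains by mapping a ridge-only marker against a mesenchyme-only neighbour, and give no credit for overlaps of comparable depth.

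Finally, section or double-label those unresolved candidates. Some genes really occupy both layers, and a warped atlas cannot reliably identify them with either stain.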